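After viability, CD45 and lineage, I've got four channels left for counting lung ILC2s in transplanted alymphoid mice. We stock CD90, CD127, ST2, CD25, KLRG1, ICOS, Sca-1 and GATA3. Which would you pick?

I'd pick GATA3, CD127, ST2 and CD25, assuming you can fix the cells.

1. CD127 supports ILC identity. Give it a bright fluorochrome because staining is weak, especially after digestion.

2. GATA3 is the best defining marker. Gate the high cells, since other ILCs express intermediate levels, and use a Foxp3-type fixation kit.

3. ST2 and CD25 confirm mature lung ILC2s. Without a congenic marker, require both, because Rag2/Il2rg knockout lungs can retain a few immature CD127+ GATA3-high host cells that lack them. Record GATA3-high cells missing either marker separately, since telling host cells from donor cells with reduced receptor expression takes a donor label or genotyping.

For live sorting or a quicker stain, replace GATA3 with CD90, gated generously and matched to the donor allele (CD90.2 for standard B6). After IL-25 or helminth challenge, replace CD25 with KLRG1 to catch inflammatory ILC2s, which are low for ST2, and recheck background in challenged hosts. ICOS and Sca-1 add little here.

If you transplanted marrow, donor T cells are the main contaminant, so make sure your lineage mix includes CD3, CD5, TCR beta and TCR gamma/delta. Set gates using a normal B6 lung and an identically conditioned, untransplanted host. Host background isn't seen everywhere, so check yours and confirm that the final gate is essentially empty. Add counting beads to report cells per lung, since percentages shift with overall reconstitution.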